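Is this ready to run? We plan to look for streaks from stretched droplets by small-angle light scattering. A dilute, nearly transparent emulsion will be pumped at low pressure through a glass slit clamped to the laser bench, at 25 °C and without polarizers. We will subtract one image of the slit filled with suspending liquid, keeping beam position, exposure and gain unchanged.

Your camera sees the glass as well as the emulsion, and a container can add a pattern that passes for structure. A single background image fails when that contribution changes during the measurement. In a plate rheometer, for example, rotation brings new glass into the beam, so streaks perpendicular to flow can be missing from one blank and present in the run. That instrument needs blanks at several plate angles, and a mask over confirmed artifacts.

Your slit, however, is clamped, and only the liquid moves. The beam crosses the same glass in every frame, so any streak from the windows or lenses will be in your background image too. There are no other window positions to survey. Run it as planned, subtract the one image, and compare the patterns across flow rates.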